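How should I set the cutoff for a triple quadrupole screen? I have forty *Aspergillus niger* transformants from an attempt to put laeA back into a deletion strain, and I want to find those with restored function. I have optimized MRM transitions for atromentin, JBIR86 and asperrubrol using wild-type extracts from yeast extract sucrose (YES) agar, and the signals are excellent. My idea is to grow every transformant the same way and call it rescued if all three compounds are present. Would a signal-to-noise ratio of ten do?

Each signal reflects what a colony made in response to both its genotype and its food. On YES, *A. niger* makes your three compounds even without LaeA, possibly because the rich medium activates another route, although nobody knows the mechanism. Failed transformants could therefore pass your cutoff. On Czapek yeast autolysate (CYA) agar all three require LaeA, so changing the plates matters much more than adjusting the threshold.

1. Make CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar per liter.
2. Start with triplicates of the wild type and the untransformed deletion on both agars. Knowledge of this effect rests on one laboratory lineage, so confirm it in yours.
3. Hold the plates in darkness at 25 °C until day seven.
4. Punch three equal plugs out of each plate and extract them in a mixture of ethyl acetate, dichloromethane and methanol. Dry the extract, dissolve it in methanol and run your transitions, including agar blanks.
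5. Keep each marker that is strong in the wild type and lost or sharply reduced in the deletion on CYA. If the deletion still makes it, try a leaner medium. If neither makes it, it cannot score rescue there.
6. Place each cutoff in the gap between the two controls. Screen all forty transformants on CYA, with both controls in every batch.
7. Regrow the positives and confirm the restored gene by PCR. You can also monitor aspernigrin A, which appears on CYA when LaeA is missing and should recede with rescue.
8. Note the culture pH. LaeA also supports acidification, so you would need a comparison at controlled pH to test whether the metabolites return for that reason.

Describe the successful clones as restoring production on CYA.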